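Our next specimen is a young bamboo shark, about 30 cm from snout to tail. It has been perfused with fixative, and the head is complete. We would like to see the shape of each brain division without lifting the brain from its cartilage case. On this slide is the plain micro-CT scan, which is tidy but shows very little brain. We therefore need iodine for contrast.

Most people would drop the head straight into the stain. But the lenses would soak up iodine and harden the beam, shadowing nearby brain. So remove both beforehand. Cut a small opening at each corneal rim, snip the lens attachments and lift gently, leaving the eye cups behind and the braincase sealed.

Then stir the head at room temperature in 300 mL of aqueous 1% iodine and 2% potassium iodide (w/v), changed on alternate days, for roughly ten days. This advice comes from limited observations, so watch your scans for streaks and unstained patches.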